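Mapping DNA to a reference genome is meant to tell us how a species has changed. In ancient dental plaque, though, DNA from an unlisted sister species maps to a familiar gum bacterium, and their differences look like evolution. You must establish that both sides of a comparison represent the same thing. Now take a protein assay.

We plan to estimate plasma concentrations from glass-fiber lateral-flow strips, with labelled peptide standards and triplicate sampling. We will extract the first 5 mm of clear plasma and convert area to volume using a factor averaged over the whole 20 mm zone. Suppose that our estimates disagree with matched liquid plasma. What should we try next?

Notice that the factor describes one stretch of material and the sample comes from another. Like the two bacteria, they go by one name, plasma, without being equivalent. We might blame the standards for a discrepancy that we made with scissors.

Which way will it go? Analogy can't tell you, but the strips are known to give their highest recovery beside the red cells. That first 5 mm can yield nearly double the protein per area of the rest, so expect overestimates. Nobody has established why, and you should map your own design.

Then throw that band away and extract one long piece, from 5 to 20 mm, where the decline is gentle. Recalibrate that exact window against liquid plasma. Finally, keep your raw readings, and normalize same-donor strips to total protein to remove the offsets that remain.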